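A chromosomal repair reporter is meant to count mended DNA breaks, fluorescing after an added enzyme cuts it and the cell repairs it. A drug can, however, raise fluorescence without that enzyme, possibly by breaking the reporter, and so conceal its own inhibition of repair.

Soil ecologists estimate decomposition from carbon dioxide. Added sugar can lower the amount released from native organic matter even as nitrogen release increases, possibly because microbes respire the sugar while still digesting that matter. In each case, the treatment loosens the link between a process and its indicator.

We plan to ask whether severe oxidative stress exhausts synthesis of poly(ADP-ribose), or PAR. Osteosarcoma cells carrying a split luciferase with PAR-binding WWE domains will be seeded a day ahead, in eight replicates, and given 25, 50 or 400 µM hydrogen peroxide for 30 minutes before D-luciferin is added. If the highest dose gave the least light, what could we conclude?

Light stands in for PAR, as fluorescence does for repair and gas for decomposition. Producing it requires an enzyme that is itself exposed to peroxide. As in the soil, a smaller output could therefore be mistaken for a slower process, and exhaustion would not be established.

This sensor has a narrow window: its signal grows between about 12.5 and 50 µM, and higher doses suppress it. Oxidative interference with the luciferase readout is suspected but unproven.

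Keep luminescence comparisons within that window, and run a matched nonbinding WWE mutant, R163A, at every dose. Express each line relative to its own vehicle wells, reading a sensor-only rise as PAR and a shared fall as interference. To learn what happens at 400 µM, use a fluorescent WWE probe or an antibody assay.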